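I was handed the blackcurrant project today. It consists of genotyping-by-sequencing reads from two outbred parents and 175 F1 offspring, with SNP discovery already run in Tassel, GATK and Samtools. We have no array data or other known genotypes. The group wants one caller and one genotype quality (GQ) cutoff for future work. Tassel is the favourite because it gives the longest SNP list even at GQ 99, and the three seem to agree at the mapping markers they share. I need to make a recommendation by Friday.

Above all, I must sort each caller's entire output into Mendelian classes and count errors separately in each. Overcalled heterozygotes mainly turn monomorphic sites into rare-allele SNPs, which never appear among shared mapping markers. Callers that look equally good there can differ by tens of times in spurious SNPs, even with a strict GQ cutoff.

To prepare, I'll drop unrelated or poorly sequenced plants, repeats, and sites fixed for the alternative allele. After GQ filtering, I'll require calls in about 80% of plants.

For a site with n called plants, observed heterozygosity is Ho = heterozygotes/n, and minor allele frequency is MAF = minor allele copies/(2n). These will define my classes, since parental calls may be missing or wrong.

- Ho below 0.2 means AA×AA, so every call carrying the minor allele is an error.
- Ho of 0.2–0.8 with MAF ≤0.37 means AA×Aa, so I count minor-allele homozygotes and inconsistent parents.
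- Ho of 0.2–0.8 with MAF >0.37 means Aa×Aa, so I count homozygous parents.
- Ho above 0.8 means AA×aa, so I count homozygous offspring and heterozygous parents. A caller that favours heterozygotes will look deceptively good here.

I'll repeat this across cutoffs, because GQ scales differ. Yield is the number of calls in the two middle classes. I'll plot monomorphic-site and mappable-site errors separately against yield, plot AA×aa errors against that class's calls, and choose at matched yield.

For the map, keeping Ho around 0.4–0.6 with consistent parents should remove most spurious SNPs. I'll check that Ho clusters near 0, 0.5 and 1, that mappable MAF peaks near 0.25 and 0.5, and that linkage groups match the chromosomes.

False heterozygotes in offspring at mappable sites will remain invisible. The evidence on particular callers is also thin and dated, so our own curves must decide.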